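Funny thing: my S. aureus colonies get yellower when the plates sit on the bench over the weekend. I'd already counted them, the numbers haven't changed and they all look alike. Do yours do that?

I don't have plates of my own, but that is classic S. aureus behaviour and nothing is wrong. The yellow is staphyloxanthin, the golden carotenoid that gives the species its name. Its production is controlled by the stress sigma factor SigB, so it builds up as colonies age, and it often develops better at room temperature than at 37 °C. A weekend on the bench is just about ideal for bringing it out.

Your counts stand. With the same number of colonies, all deepening in colour together, there is no reason to suspect contamination or to repeat anything.

It only matters if you want to compare colour between strains or use those colonies for something else. For comparisons or photographs, keep the medium, incubation time and time on the bench the same, since a Monday plate can look like a different strain beside a fresh one. For susceptibility or killing assays, restreak and start from an overnight plate, because older colonies can have a longer and more variable lag. The pigment also protects against oxidants, so colony age is particularly worth controlling if you test peroxide or neutrophil killing.

If you'd like plates to stay much as they were on Friday, bag them and store them upside down at 4 °C.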